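A chemist extracting plants with supercritical carbon dioxide naturally assumes that a weaker solvent just takes longer. Yet the final yield can fall too, possibly because the plant retains material. A model with one shared ceiling mistakes this for slowness.

Similarly, MRI models of brain blood flow usually set the signal from cerebrospinal fluid to zero. Its real signal is then attributed to adjacent grey matter, whose flow looks too high. Each model passes a mistaken assumption on to its estimates.

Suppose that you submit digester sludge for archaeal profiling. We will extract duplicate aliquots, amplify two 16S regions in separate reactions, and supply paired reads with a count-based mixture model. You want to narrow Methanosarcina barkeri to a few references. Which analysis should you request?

A combined analysis presets equal contributions from both reactions, so any imbalance must surface elsewhere. Surplus reads from biased PCR, like the fluid's signal, need an owner, and references amplifying in just that region can be enlisted. Read errors add others, costing you resolution.

Among bacteria, joint fitting helps overall but leaves many species more ambiguous than their better region does. We suspect this for archaea too. Whereas the chemist can free the ceiling, we remove the constraint by separating the regions.

Request three whole-community runs with matched settings: each region alone, and both together. Share every M. barkeri group's frequency evenly among its members, normalise within the species, and compare ambiguity, exp(−Σ p ln p), from those proportions. Treat the lowest-scoring list as provisional, and verify it against both read sets.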